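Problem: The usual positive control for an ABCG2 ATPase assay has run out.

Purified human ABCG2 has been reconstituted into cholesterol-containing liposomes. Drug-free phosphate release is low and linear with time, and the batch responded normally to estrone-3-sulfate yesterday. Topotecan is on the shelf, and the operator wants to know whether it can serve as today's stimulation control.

Background: Measured hydrolysis combines the cycles of empty and drug-loaded transporters, so a substrate stimulates when the loaded cycle is faster. Topotecan can lower the rate when empty cycling is already rapid, as in nanodiscs. This preparation uses liposomes with low basal activity, so that concern does not apply.

Action: Use 50 µM topotecan beside a matched solvent control, and expect activity to rise. Accept a clear increase as a pass. If none appears, check the drug stock, ATP and protein as usual.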